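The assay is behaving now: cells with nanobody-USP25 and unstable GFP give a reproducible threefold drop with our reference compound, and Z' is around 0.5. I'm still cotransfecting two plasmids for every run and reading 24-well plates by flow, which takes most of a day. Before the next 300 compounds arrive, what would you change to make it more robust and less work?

I'd make a stable line and move to 96-well plates. Cotransfection is probably your largest source of both variation and work, and a Z' of 0.5 leaves little margin for shrinking the assay as it stands.

1. Integrate the reporter first, with mCherry on the same transcript through a 2A peptide or IRES. The GFP/mCherry ratio corrects for expression differences.

2. Add nanobody-USP25 under doxycycline control to limit drift. If your nanobody is unmodified vhhGFP4, first try the weaker R35Q version in one transfection, since tight binding can protect GFP even when the DUB is inhibited. It may not help with USP25, so switch only if the reference window widens. Sort for moderate expression, since excess enzyme can blunt inhibition, and choose the pool or clone with the best reference response. Allow four to six weeks and freeze a large batch.

3. Read on an automated imager if you have one, which removes the harvesting. Start with about 10,000 cells per well in black, clear-bottom plates and low-fluorescence medium. Otherwise, use a flow plate sampler and collect 2,000 to 5,000 reporter-positive cells per well. A plate reader is quickest, but unstable GFP may be too dim.

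4. Put 80 compounds on each plate, with eight DMSO and eight reference wells. That makes four plates, repeated on a second day. Start at 10 µM, match DMSO throughout at 0.1 to 0.5%, and keep your current treatment time.

5. Validate beforehand with alternating columns of DMSO and reference on three days. Look for Z' consistently above 0.5 and check that reference potency is unchanged. If the edges drift, fill them with PBS and use the inner 60 wells.

6. Build a counterscreen line now, with an unrelated DUB that stabilizes the same reporter. Translation inhibitors deplete unstable GFP faster than mCherry, so they will look like hits even by ratio. Run hits through both lines as eight-point dose responses, watching cell counts.

If the compounds arrive before the line is ready, transfect one large batch and freeze it in single-use aliquots about a day later. Once a thawed vial passes your Z' check, you can run the whole screen from that batch.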